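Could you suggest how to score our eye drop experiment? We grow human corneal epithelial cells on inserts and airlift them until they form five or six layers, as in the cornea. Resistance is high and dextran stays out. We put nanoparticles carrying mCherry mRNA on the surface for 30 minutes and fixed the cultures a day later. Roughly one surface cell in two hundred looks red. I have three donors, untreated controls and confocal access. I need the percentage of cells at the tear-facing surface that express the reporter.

Count the uppermost layer in the ordinary way.

That count can mislead when a culture is meant to be one cell thick. Stray unpolarized cells can rest on a sealed monolayer and supply most of its rare positives. There, you would use orthogonal views to separate them from integrated cells, then check unexposed inserts, earlier times and washes in case they had been expelled from the sheet. Your cultures were grown to five or six layers. Their top cells belong to the tissue and are the target you asked about, so excluding them would discard your answer.

1. Stain nuclei and ZO-1, which outlines the superficial cells. Mount the membranes with spacers so that the tissue is not crushed.
2. Choose field positions before viewing mCherry, so that bright patches do not steer your sampling.
3. Acquire stacks deep enough to capture the whole surface layer wherever it undulates. Keep the settings identical across inserts.
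4. Set the positive threshold from the untreated controls, and apply it unchanged to the treated cultures.
5. Count superficial cells with the red channel switched off. Then switch it on and count how many of them exceed the threshold.
6. Calculate 100 × positive superficial cells / all superficial cells. Leave deeper nuclei out of the denominator, since your question concerns the surface.
7. Plan for about 100 positives per estimate, which gives roughly ±20% relative counting precision. At your apparent frequency, that means around 20,000 surface cells. If a sample has no positives among N cells, give 300/N percent as its approximate 95% upper limit.
8. Report each donor's value, followed by the mean and spread across donors.

You can present the result directly as reporter expression in the superficial corneal layer one day after dosing.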